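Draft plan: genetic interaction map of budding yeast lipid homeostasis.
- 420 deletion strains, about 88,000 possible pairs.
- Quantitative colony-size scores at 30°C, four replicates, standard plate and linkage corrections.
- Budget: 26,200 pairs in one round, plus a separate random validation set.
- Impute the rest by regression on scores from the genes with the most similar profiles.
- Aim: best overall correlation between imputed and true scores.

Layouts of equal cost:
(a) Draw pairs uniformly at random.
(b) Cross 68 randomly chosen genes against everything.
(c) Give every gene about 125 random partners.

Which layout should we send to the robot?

The budget covers about 30% of pairs. Uniform sampling already gives each gene 125 partners, give or take nine, so (c) offers little over (a). The real choice is between scattered measurements and complete rows.

What does the imputation need? It must identify similar genes and then fit a regression, and both steps depend on partners measured in common. With scattered sampling, two genes share about 125 times 0.3, or 37 partners. Since most interactions are near zero, those few scores will often contain little signal. Chance correlations will have a spread of about 0.17, enough for false neighbors to rank highly among hundreds of candidates.

Regression makes the gaps more costly. A target and two predictors share only about 11 partners, and adding a third leaves about three. One would have to fill in missing predictors or combine separate, noisy fits.

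Under (b), every gene is scored against the same panel, so any comparison rests on about 68 partners and the chance spread falls to about 0.12. Can it predict a pair when neither gene belongs to the panel? Yes, because the panel genes are also crossed with each other. We can regress the first gene on its closest panel genes, then apply that fit to their measured scores with the second. Every predictor is present, and the reverse calculation supplies another estimate.

The price is a smaller pool of usable neighbors, 68 rather than about 125 for each prediction. Small modules with no panel member may be predicted poorly, which would matter greatly if the aim were to discover every complex. Overall correlation, however, should depend more on broad, recurring patterns, which a random sixth of a functionally focused collection is likely to represent. A global matrix completion method might exploit scattered data better, but that is not the planned estimator.

Laboratories have had mixed results on whether a panel outperforms scattered sampling, and any margin depends on how modular the map proves to be, but for this regression and this aim I favor the shared, complete profiles. Send layout (b).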